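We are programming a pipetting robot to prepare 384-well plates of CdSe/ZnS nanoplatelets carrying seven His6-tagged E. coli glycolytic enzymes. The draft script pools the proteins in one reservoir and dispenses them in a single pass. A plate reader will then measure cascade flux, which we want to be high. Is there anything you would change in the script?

Dispense the enzymes in seven passes, following the pathway, into wells already holding buffer and all the nanoplatelets. Mix gently and pause 10 minutes after each pass. As these enzymes cross-link the particles, pathway order yields more flux than pooling, and reverse order yields less.

Labs don't all see the same benefit, so script three independent preparations per method, including pooled controls with equal amounts. Give all the same final incubation, at least 3 dark hours at 4 °C. Keep the seven passes if their advantage exceeds the spread between preparations.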